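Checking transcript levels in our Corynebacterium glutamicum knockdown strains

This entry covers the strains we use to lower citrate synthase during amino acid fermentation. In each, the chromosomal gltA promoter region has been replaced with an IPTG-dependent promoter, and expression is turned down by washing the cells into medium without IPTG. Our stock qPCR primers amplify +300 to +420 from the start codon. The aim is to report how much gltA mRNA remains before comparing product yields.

Use the stock primers and ordinary relative quantification. Primer position needs special care when knockdown comes from an antisense RNA, which may deplete its binding site and spare downstream RNA. That case calls for one primer inside the targeted region and one outside, checked against a downstream pair because the evidence is limited and varies among labs. These strains simply start fewer transcripts. There is no paired site, so an amplicon in the gene body is a fair measure.

1. Wash at least three independent cultures and split each into medium with and without IPTG. Splitting after washing gives both halves the same handling.
2. Harvest both halves at an early time and again when yield is measured, stabilising the RNA immediately. Residual inducer takes time to clear, and bacterial messages can decay during handling.
3. Treat the RNA with DNase and keep a control without reverse transcriptase. Chromosomal DNA contains the amplicon and would make repression look weaker.
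4. Convert equal amounts of RNA to cDNA with random primers, so that target and reference come from one preparation.
5. Amplify gltA and a reference known to be stable under these conditions, including water blanks. Check new primer batches with a melt curve and dilution series, because the calculation assumes a single product that roughly doubles each cycle.
6. Subtract reference Ct from gltA Ct in each sample. Take this value without IPTG minus the value with IPTG to obtain ΔΔCt, and report 2^(−ΔΔCt) for each culture. Keeping cultures separate shows the biological variation.
7. Include the parent strain if you need a comparison with native expression, since the induced promoter may be stronger or weaker than the original.

Take the result at face value. If the signal stays high and the controls are clean, the message is still present, so look for inducer carryover or a leaky promoter.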